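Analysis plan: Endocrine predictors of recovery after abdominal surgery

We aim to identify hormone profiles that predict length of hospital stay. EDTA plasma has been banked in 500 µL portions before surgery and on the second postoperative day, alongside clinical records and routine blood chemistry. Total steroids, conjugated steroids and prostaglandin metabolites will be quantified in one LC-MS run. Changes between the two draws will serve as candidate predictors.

**Preparation.** Plasma will be digested before protein removal. Precipitation alone can trap bound analytes, and because carrier proteins fall after surgery, uneven losses could resemble hormonal change. Phosphoric acid will be omitted because it can depress recovery.

Each portion will receive internal standards, proteinase K to 0.4 mg/mL and CaCl2 to 5 mM, followed by 15 minutes of vigorous mixing at 37 °C. We will then mix in 250 µL of 0.1 M ZnSO4 and 500 µL of cold methanol and centrifuge at 4 °C. Supernatant diluted to 25% methanol will pass through conditioned HLB, with water and 5% acetonitrile washes and acetonitrile elution.

**Verification.** This approach has little independent validation. Before opening study samples, we will therefore prepare pools from each time point with and without digestion, assessing native yields and recovery at three spike levels. Raw areas will be used, since internal standard ratios hide losses. A digestion time course, enzyme blank and reference plasma will complete the checks.

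**Modeling.** Length of stay will then be regressed on log concentration changes, adjusting for age and procedure, with performance assessed by cross-validation.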